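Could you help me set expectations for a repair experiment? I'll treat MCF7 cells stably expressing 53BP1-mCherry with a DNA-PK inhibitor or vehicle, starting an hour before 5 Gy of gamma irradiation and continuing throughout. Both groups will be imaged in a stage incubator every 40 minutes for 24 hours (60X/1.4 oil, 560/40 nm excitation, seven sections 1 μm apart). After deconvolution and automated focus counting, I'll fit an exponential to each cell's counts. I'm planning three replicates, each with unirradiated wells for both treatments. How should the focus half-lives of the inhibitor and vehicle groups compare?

Exponential fitting of focus counts suits flat, adherent cells whose nuclei stay within the stack and whose foci disappear as breaks are repaired. For an inhibitor comparison, the cells must also rely on the inhibited pathway. MCF7 cells fit these requirements reasonably well: they grow attached, form clear 53BP1 foci and repair most radiation-induced breaks by DNA-PK-dependent end joining. ATM still supports focus formation when DNA-PK is inhibited. A 6 μm stack may miss some foci in thicker nuclei, but this mostly scales the counts without changing their decay rate.

Bleaching could imitate repair by pushing dim foci below the detection limit. The schedule involves about 260 exposures per field, so some fading is plausible. However, both groups receive the same illumination, and erasing their difference would require bleaching to remove foci faster than repair does. That is unlikely at moderate excitation, particularly since persistent foci tend to grow brighter. Fading could modestly shorten the apparent half-lives, and nuclear intensity in the unirradiated wells will show its extent.

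The inhibitor group should therefore have clearly longer focus half-lives and more foci remaining at 24 hours. As rough estimates, vehicle half-lives should be a few hours and inhibitor half-lives twofold or more longer, depending on compound and dose, with overlap between individual cells. Fits should begin at the peak count, and cells that barely decline should be retained and reported as having half-lives beyond the observation window.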